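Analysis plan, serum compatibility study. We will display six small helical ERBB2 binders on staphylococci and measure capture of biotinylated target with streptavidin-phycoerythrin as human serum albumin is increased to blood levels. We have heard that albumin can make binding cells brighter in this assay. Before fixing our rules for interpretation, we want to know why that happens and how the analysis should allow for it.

Compare every candidate with an unrelated ERBB2 binder that does not bind albumin, measured alongside a non-binder at every albumin concentration. This comparison is useful whatever the cause.

High albumin does raise the signal of proteins that keep binding ERBB2 in this system, but the mechanism is unknown. Albumin might increase the effective target concentration through crowding or reduced loss to plastic. Alternatively, albumin or something in its stock might stabilize or cluster the target. The increase requires target binding, so the non-binder stays at background and subtracting it leaves the increase in place.

We will examine the controls first. A rise in the reference alone indicates a shifting baseline. A rise in both will prompt a check for nonspecific staining, and a falling reference a check for interference with target or detection.

We will overlay the curves without dividing by the reference, since binders need not gain in equal proportion. Affinity claims will require surface plasmon resonance. Candidates that decline while the reference holds or climbs will be flagged for competition, and those that climb with it will be reported as retaining binding, with weak competition left open.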